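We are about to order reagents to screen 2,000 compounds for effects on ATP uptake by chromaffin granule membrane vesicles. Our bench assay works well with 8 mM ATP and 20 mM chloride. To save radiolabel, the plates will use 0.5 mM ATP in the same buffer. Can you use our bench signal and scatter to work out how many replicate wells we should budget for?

Your bench data cannot set that number yet. Lowering ATP lowers the chloride optimum, so 20 mM will probably become inhibitory and shrink your signal. Lost membrane potential does not explain this inhibition, and nigericin will not rescue it.

Run a pilot plate at 0.5 mM ATP with 0 to 100 mM chloride, sampling closely below 10 mM. Balance with gluconate and regenerate with creatine phosphate and creatine kinase, since phosphoenolpyruvate, phosphate and sulfate suppress transport. Choose the chloride giving the greatest concanamycin-sensitive uptake, then calculate replication from the signal and scatter there.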